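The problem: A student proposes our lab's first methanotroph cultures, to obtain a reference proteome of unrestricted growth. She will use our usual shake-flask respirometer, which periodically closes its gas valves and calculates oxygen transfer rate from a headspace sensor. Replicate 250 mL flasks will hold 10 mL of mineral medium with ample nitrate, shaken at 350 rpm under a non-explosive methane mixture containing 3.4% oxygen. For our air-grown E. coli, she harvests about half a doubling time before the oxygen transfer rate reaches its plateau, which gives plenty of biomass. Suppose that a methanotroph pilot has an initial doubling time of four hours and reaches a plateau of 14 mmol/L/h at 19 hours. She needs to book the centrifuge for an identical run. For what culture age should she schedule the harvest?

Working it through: Her usual rule gives 17 hours, so let's see what the cells would be experiencing then. Half a doubling before the plateau, demand is about 70% of transfer capacity, leaving dissolved oxygen at about 30% of saturation. Under air that is roughly 60 micromolar, far more than E. coli respiration needs. Under 3.4% oxygen, saturation is only about 40 micromolar, so the same rule leaves about 12.

Could the plateau be something other than oxygen? Nitrate is ample. Methane could limit, depending on its fraction, but 14 mmol/L/h scales to about 86 under air, a plausible oxygen capacity for these flasks. Could closing the valves starve the cells? The headspace holds about 0.3 mmol of oxygen, and a five-minute closure would consume only 4%, so I would drop that worry.

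That leaves whether 12 micromolar is enough. It probably is for respiration, but I know from methanotroph biochemistry that oxygen is also a substrate of methane monooxygenase, whose affinity can be considerably poorer than that of a terminal oxidase. I don't know this strain's value, but there is a real risk that carbon supply slows, and the proteome adjusts, hours before the trace flattens. The four-hour doubling time is only the initial one, so it doesn't exclude this.

How far back must she go? Assuming exponential growth, 15 hours leaves about 20 micromolar, and 11 hours about 30, with a transfer rate near 3.5 mmol/L/h. Going earlier gains little oxygen and costs cells. By 11 hours they would have consumed around 20 mmol of oxygen per litre, which at typical yields means about a milligram of dry biomass per flask, enough for proteomics.

I am fairly confident that the earlier harvest is the better bet, though less sure of the exact hour. She should replot the existing pilot on a logarithmic axis and move earlier only if it has already bent away from its initial slope by then. Otherwise, she should book the centrifuge for a culture age of 11 hours.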